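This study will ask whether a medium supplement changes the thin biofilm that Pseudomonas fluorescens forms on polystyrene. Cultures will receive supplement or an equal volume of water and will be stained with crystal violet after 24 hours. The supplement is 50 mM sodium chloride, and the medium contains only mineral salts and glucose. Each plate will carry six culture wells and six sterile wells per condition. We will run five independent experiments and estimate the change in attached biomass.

Each condition will be corrected with its own sterile blank. That practice becomes unsafe when an added protein causes staining in sterile wells that may not persist among bacteria, because subtraction can then remove signal that the cultures never contained and mimic inhibition. Here the addition is sodium chloride in a protein-free medium. It rinses away and leaves no dye-retaining coat, so ordinary matched blanks are appropriate.

1. We will average replicate wells within each plate and plot the raw readings, checking for contamination and uneven washing.

2. We will confirm that control cultures stain clearly above their blanks, so that a reduction could be detected.

3. For each experiment, we will calculate the effect as (salt culture − sterile salt medium) − (water culture − sterile water medium).

4. We will report the mean of the five effects with its 95% confidence interval and compare the corrected conditions with a paired t test. The independent experiment will be the unit of replication.

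A clear decrease will be interpreted as less stainable attached biomass under added salt.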